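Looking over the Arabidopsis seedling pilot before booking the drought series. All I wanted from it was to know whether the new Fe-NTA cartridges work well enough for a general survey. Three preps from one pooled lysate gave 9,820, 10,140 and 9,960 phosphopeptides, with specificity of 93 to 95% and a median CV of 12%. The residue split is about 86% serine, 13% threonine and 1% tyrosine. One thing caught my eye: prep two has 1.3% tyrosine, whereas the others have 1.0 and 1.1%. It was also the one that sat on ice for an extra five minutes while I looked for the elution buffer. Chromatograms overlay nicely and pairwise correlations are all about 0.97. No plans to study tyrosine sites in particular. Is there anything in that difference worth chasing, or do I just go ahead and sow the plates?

Go ahead and sow the plates. About 10,000 phosphopeptides per prep, 93 to 95% specificity and a 12% median CV show that the cartridges are working well for a general survey, and your residue split is typical of Arabidopsis.

The tyrosine difference amounts to roughly 130 identifications against 100 to 110. With so few, a gap of that size can easily come from which weak peptides get identified and how their sites are localised. There is no reason to blame five minutes on ice, particularly with matching chromatograms and correlations of 0.97.

For the drought series, keep the pilot's peptide input per cartridge and spread treatments across prep batches. Biological variation will exceed what you saw from one lysate, so sow enough for at least four independent replicates per condition, with spare plates because stressed seedlings yield less material. Harvest at the same time of day and freeze immediately.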